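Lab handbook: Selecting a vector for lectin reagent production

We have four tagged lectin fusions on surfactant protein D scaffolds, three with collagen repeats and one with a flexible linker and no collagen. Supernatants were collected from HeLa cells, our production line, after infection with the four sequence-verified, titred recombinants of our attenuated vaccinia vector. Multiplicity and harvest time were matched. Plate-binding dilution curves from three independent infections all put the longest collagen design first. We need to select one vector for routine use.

1. Note where the samples came from. Rankings made by transfecting plasmids into infected cells can reverse after genomic insertion, because collagen-containing fusions may then be poorly expressed. These samples came from the finished recombinants in the production line, so any such loss is already counted.

2. Score the curves as usual. Record the dilution factor that gives one fixed signal below saturation. This measures activity per volume, which covers both how much protein is secreted and how well it binds.

3. Compare the lead with the variation between infections. A design that stays clearly ahead across independent runs is a sound choice for routine batches.

4. Select the longest collagen design on that basis. No further constructs are needed, and there is no reason to favour the collagen-free vector, which has already competed under production conditions.

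5. Confirm that the selected recombinant replicates like the empty vector, since a growth defect would complicate stock preparation. Then bank it, and freeze some supernatant as a reference for later batches.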